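TUNEL staining is meant to track DNA breaks by having an enzyme label them. In mouse eggs recovering from damage without microtubules, the stain dims although breaks remain. Disordered chromosomes probably keep the enzyme out, so poor repair passes for good repair.

Antibody maps of xylan, a plant wall polysaccharide, can mislead too. Certain layers of oat grain seem to lack it until alkali is applied, which probably strips off obstructing acetyl groups. Both methods record an unreachable target as missing.

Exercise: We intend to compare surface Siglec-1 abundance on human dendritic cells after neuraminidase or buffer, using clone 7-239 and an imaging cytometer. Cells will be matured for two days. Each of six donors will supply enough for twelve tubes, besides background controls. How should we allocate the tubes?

Solution: Every replicate would rely on the same epitope, in groups with different surface coatings. Concealment biases all repeats alike, so averaging cannot remove it. Sialic acids may hide Siglec-1 here, much as the breaks and xylan seem to be hidden, and six tubes per treatment could give a precise but spurious upregulation.

On overexpressing mouse lymphoid cells, neuraminidase raises staining by the nanomolar 7-239 without implying more receptor. Clone 7D2, also a ligand blocker, shifts little and reflects abundance better. Dendritic cells must be checked.

For each donor and treatment, assign two tubes to 7-239, two to 7D2 and two to MAL-II lectin, whose staining should fall. Read a rise in 7-239 with steady 7D2 as improved access.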